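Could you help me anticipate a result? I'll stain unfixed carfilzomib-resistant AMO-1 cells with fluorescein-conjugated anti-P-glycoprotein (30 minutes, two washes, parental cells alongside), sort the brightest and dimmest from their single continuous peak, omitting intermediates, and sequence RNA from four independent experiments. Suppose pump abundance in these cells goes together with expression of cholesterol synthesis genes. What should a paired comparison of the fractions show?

Sorting is most straightforward with distinct populations, but what it actually requires is that brightness rank cells by antigen abundance. A single peak can meet that requirement. Its tails would be nearly equivalent only if most of its width came from measurement noise or autofluorescence. Carfilzomib-resistant AMO-1 cells strongly overexpress P-glycoprotein, so specific staining should dominate, as the parental comparison will show. Discarding the intermediates then removes the cells most easily misassigned. The tails may move somewhat toward the mean on reanalysis, but should remain distinct. The pump also cannot expel fluorescein attached to an antibody outside the cell, so efflux will not reverse the ranking.

Brightness also depends on cell size. Doubling volume increases surface area about 1.6-fold, whereas the tails of a typical antibody-stained peak differ, roughly, by severalfold or more. Size is therefore unlikely to account for most of the separation, although it can enrich the bright fraction for larger S and G2 cells and add some cell-cycle genes to the comparison. Gating live singlets within a similar scatter range limits this contribution. The short stain and washes are shared by both fractions and, if kept cold, should neither erase nor create much transcriptional difference.

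Given the supposed association, the paired comparison should show higher ABCB1 RNA and a coordinated increase in cholesterol synthesis transcripts in the bright fraction, including genes such as HMGCR, HMGCS1, SQLE, FDFT1 and DHCR7. The changes will probably be smaller than the fluorescence difference, because both fractions are resistant cells and surface protein tracks current RNA imperfectly. The clearest result should be enrichment of the pathway as a whole, in a consistent direction across the four pairs, even if some individual genes miss significance. That would demonstrate covariation without establishing which property drives the other.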